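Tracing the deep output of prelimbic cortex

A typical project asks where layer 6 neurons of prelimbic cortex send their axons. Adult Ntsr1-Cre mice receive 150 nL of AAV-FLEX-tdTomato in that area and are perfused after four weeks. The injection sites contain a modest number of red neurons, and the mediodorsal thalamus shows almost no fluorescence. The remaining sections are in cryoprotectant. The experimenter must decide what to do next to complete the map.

Repeating the surgery is premature, because a good injection can look like this. Ntsr1-Cre earned its layer 6 reputation in primary cortex, and prefrontal results differ between labs. GN220 can label relatively few layer 5a neurons that densely innervate the nucleus accumbens, with none in layer 6. A line listed as GN209 can label mainly layer 6 corticothalamic neurons, plus scattered layer 5 cells. Whether founder line explains this is untested, so establish your own pattern.

1. Confirm the founder line from colony records.
2. Counterstain for calbindin (layer 2/3), Ctip2 (layers 5b and 6) and FoxP2 (layer 6). Layer 5a lies between the calbindin and Ctip2 bands.
3. Immunostain tdTomato and survey the brain every 300 micrometers, imaging both accumbens and thalamus.
4. Count labeled cells by layer, since sparse labeling alone can leave the thalamus blank.
5. Inject the same virus into primary motor cortex of separate mice. Conventional labeling there argues against a faulty line or virus.

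If the cells occupy layer 5a, consider FoxP2-Cre for layer 6, allowing for its additional layer 5 cells and ventral tegmental axons.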